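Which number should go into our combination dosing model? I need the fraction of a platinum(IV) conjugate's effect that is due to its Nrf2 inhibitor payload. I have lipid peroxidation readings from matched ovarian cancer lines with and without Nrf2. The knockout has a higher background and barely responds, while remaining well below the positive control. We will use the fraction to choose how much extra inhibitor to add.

The customary estimate is 1 − (knockout increase/parental increase), but here it can overstate the inhibitor's share. Nrf2 deletion may hinder the reduction that liberates both drugs, and the formula would credit all that lost exposure to the target. Your background and spare assay range cannot detect this error.

Before fitting anything, obtain time courses in each line of total cellular platinum and, by LC-MS, intact conjugate and free payload. Treat the lost response as evidence of target dependence only when accumulation and release are comparable. If release lags despite equal accumulation, your fraction includes impaired activation.

Base the dosing choice on matched arms of vehicle, conjugate, cisplatin, inhibitor, and both free drugs in each genotype. Free cisplatin shows what platinum does without needing reduction.

Avoid correcting the fraction by glutathione content. Cellular reduction can rely on protein cysteines, so glutathione cannot confirm or dismiss a release problem. The literature is divided, and your conjugate may behave differently. Find out whether buthionine sulfoximine changes its uptake and release in the parental line.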